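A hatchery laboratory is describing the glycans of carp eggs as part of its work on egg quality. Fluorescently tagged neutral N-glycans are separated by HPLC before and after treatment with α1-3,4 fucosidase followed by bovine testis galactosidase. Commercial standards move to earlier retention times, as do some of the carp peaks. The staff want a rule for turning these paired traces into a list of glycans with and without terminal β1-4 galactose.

The customary rule equates no shift with no galactose, but assumes every terminal galactose is cleavable.

A shift requires cleavage. In zebrafish eggs, galactose linked β1-4 onto galactose resists the bovine enzyme and also blocks fucose removal. Capped and galactose-free glycans can therefore both stay still while ordinary standards move. Carp might share this cap.

It follows that stationary peaks remain unresolved until another measurement distinguishes them. Seek extra antenna hexoses by MS/MS, then assign linkage by NMR or a β1-4-specific enzyme validated on the cap. Score absence only when such evidence excludes terminal galactose.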